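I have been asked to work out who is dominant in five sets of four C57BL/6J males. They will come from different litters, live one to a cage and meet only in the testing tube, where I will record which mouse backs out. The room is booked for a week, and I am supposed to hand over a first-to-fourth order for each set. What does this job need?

Most people would total the wins and stop. But random wins also give an order, and separately housed strangers keep swapping places over a week of tube contests alone. Ranks are steadier after resident-intruder encounters, where each pair meets once in each male's home cage. Evidence is limited and labs get different results, so I need to check our animals. I will report a set's order once it stays unchanged for at least four round robins. Otherwise I will withhold it, try those encounters and retest.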